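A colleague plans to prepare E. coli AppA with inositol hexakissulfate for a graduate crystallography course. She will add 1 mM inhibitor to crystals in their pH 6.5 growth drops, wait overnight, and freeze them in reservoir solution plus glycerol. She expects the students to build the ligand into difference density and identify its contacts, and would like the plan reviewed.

Expect no inhibitor density, probably because binding is too weak: potency falls roughly a hundredfold from pH 3.0 glycine to pH 5.5 acetate. Keep the crystals but replace the soak. Give them 10–25 minutes at 16 °C in fresh 0.6 M glycine pH 3.0, 9 mM inhibitor, 20% PEG 3350 and 20% glycerol, without calcium acetate. This yields the complex. Replace the reservoir-based cryoprotectant as well, and freeze from the same acidic inhibitor solution made with 22% PEG and 30% glycerol.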